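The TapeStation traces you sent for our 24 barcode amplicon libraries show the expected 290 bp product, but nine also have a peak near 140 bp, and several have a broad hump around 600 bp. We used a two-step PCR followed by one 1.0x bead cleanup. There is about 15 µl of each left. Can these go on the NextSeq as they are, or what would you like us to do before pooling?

Please clean up the nine libraries with the 140 bp peak before pooling. That peak is most likely primer or adapter dimer, which clusters very efficiently and can take a disproportionate share of reads.

Bring each to 50 µl with 10 mM Tris, add 40 µl of beads (0.8x), wash twice with fresh 80% ethanol, and elute in 17 µl without overdrying. Expect some product loss, so try one first if concentrations are low. Recheck on the TapeStation, aiming for dimer below about 0.5% by molarity. If it persists, repeat the cleanup or gel purify the 290 bp band.

The 600 bp hump is probably bubble product from overcycling, where mismatched strands anneal and migrate slowly. These molecules sequence normally after denaturation, so they can stay. If you want confirmation, give an aliquot one or two cycles with fresh PCR mix and P5/P7 primers, and the hump should collapse into the main peak.

Quantify all 24 by library qPCR after cleanup, since Qubit and TapeStation misjudge bubble products, then pool by molarity using 290 bp as the size. Please also tell us whether your primers are staggered. If not, we would plan on roughly 20 to 30% PhiX for base diversity. Next time, use less primer and a few fewer indexing cycles.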